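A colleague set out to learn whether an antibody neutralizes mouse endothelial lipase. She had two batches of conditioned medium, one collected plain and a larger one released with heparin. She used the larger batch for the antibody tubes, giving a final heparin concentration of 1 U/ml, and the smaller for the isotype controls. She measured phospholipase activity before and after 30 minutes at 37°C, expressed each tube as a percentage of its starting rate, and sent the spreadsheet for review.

The comparison cannot yet establish neutralization, because only the antibody tubes contained heparin. That dose can cut the half-life of soluble human endothelial lipase by about two fifths at 37°C, enough to make an inert antibody look roughly 40% effective in half an hour. Dividing by the starting rate corrects for enzyme amount but leaves unequal decay untouched. Evidence for the human enzyme is limited, and the mouse enzyme may differ, so she should test it directly.

She should split the plain batch on ice into four conditions: antibody and isotype control, each with and without 1 U/ml heparin. After 0, 5, 10, 20, 30 and 60 minutes at 37°C, she should measure blank-subtracted slopes at room temperature. Neutralization is 1 − (antibody slope / isotype slope), with both slopes taken at the same heparin concentration and incubation time.

Comparing the two isotype curves will reveal whether heparin hastens the loss. Adding heparin to a spare control aliquot just before reading will show whether it interferes with the assay itself.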